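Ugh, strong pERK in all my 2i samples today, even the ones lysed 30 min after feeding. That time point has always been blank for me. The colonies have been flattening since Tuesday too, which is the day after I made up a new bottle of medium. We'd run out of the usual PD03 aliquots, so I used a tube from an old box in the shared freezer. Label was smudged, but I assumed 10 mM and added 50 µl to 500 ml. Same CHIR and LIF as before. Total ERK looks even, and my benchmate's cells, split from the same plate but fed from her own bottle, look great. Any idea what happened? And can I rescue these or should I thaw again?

The old PD03 tube is almost certainly the culprit. Your dilution gives the right 1 µM from 10 mM, so it was probably weaker, degraded or another compound.

Bin that bottle and feed today with your benchmate's medium or a batch made with verified PD03. Lyse a spare well after 30 to 60 minutes, and a blank pERK lane will confirm it.

After only a few days with CHIR and LIF still present, rescue is likely. Feed daily, split as usual, and expect domes within two passages. Thaw again if they stay flat, or straight away if they're for targeting or chimeras, since you can't be sure what they received. Repeat any experiments that used that bottle, and pull the tube from the shared freezer.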